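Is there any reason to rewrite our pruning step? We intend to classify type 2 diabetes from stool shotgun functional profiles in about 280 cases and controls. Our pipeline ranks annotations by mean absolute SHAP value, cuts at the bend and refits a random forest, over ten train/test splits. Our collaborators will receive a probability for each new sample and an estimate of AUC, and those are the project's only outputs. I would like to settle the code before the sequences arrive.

No, keep SHAP.

The choice matters when you intersect the selections from all the splits to publish a biomarker shortlist. In gut cohorts like yours, SHAP then leaves fewer features than Gini importance, and for annotations it can leave none. That finding is not uniform across labs, so it needs checking on the data at hand whenever a shortlist is wanted. But you are delivering probabilities, and AUC does not differ significantly between the two metrics. Your splits can each pick different annotations and still predict well.

I would run it this way:

1. Make ten stratified 80/20 splits, and leave each test set out of all ranking and tuning.
2. Fit an unpruned forest on each training set as a baseline.
3. Fit 20 forests on that training set, compute each annotation's mean absolute SHAP value over the training samples, and average across the forests.
4. Sort the averages from high to low and keep the annotations above the knee.
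5. Refit on the survivors and repeat for up to five rounds. Expect most of the shrinkage in the first round and little after the second.
6. Choose the number of rounds by cross-validating this whole procedure within the training set, so that the choice does not flatter the AUC you hand over.
7. Score the pruned and unpruned models on the test sets, and report the median AUC and its spread. Pruning helps with functional annotations, although it can hurt if you later move to taxa.
8. Run the chosen procedure on the full cohort, and freeze the resulting forest with its preprocessing.

At no point do you need the splits to agree on a list. Leave the SHAP step as it is and deliver the classifier.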